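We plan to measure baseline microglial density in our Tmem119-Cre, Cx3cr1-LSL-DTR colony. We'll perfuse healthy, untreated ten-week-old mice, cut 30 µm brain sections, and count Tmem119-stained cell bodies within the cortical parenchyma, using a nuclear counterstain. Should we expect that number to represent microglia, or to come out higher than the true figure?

You are naming cells by one marker, which inflates counts wherever an unexamined population shares it. In retinal organoids lacking RB1, for example, dividing cone precursors take on neuronal markers and get scored as ganglion cells.

Your cross has such a population. Lung interstitial macrophages express both drivers, and systemic diphtheria toxin kills them at about a tenth of the dose shown to reduce microglia. Hence depletion pilots need tissues chosen from body-wide expression, low doses and early sampling.

Your selection, though, stays within healthy adult brain parenchyma, exactly where Tmem119 is well established as a microglial marker. Expect a valid count. Sample sections systematically, count stained bodies containing a nucleus, and report density per mouse.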